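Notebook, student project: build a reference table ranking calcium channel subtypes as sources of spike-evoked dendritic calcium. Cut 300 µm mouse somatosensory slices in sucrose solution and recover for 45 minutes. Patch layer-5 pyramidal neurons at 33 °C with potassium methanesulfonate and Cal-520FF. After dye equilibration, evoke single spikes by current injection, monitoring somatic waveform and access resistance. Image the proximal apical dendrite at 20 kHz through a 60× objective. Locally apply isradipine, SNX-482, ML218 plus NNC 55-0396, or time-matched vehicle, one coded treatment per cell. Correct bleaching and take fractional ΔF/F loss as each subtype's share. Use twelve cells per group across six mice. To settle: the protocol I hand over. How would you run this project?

For fractional signal loss to equal a channel's share, fluorescence must track calcium proportionally, and the remaining channels must behave the same before and after the drug.

The first condition looks reasonable. Cal-520FF has low affinity, so a single spike is unlikely to saturate it. Equilibration limits loading drift, while bleaching correction and time-matched vehicle cover fading and rundown. Using one treatment per cell avoids carryover.

The second condition is weaker. Calcium entry depends on the height and width of the backpropagating spike at the imaged site. Blocking one source can reduce calcium-activated potassium current, broaden that spike and admit more calcium through other channels, although findings on this are mixed across laboratories. SNX-482 also inhibits Kv4 A-type potassium channels, which restrain dendritic spikes. The R-type contribution could therefore look small, or even negative, despite being substantial. Vehicle cannot reproduce this effect, and a stable somatic waveform does not exclude it when the drug is applied locally to the dendrite. Because the error differs between drugs, it could reorder your ranking.

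Coverage and selectivity also limit the table. Isradipine and the T-type mixture are reasonable tools, but the completeness and specificity of block depend on local concentration. N-type and P/Q-type channels are untested, so the losses need not sum to the whole signal.

I would hand over the protocol with two changes. First, include a pilot measuring the dendritic spike at the imaging site before and after each treatment, using dendritic recording or voltage imaging. Second, label the table as net, vehicle-corrected change in calcium signal for each drug, retaining any increases, and offer a provisional subtype ranking only for treatments that leave the local spike unchanged. I am confident that reading the losses directly as shares risks misleading later users, particularly for SNX-482, but less sure how large the distortion will be this close to the soma.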